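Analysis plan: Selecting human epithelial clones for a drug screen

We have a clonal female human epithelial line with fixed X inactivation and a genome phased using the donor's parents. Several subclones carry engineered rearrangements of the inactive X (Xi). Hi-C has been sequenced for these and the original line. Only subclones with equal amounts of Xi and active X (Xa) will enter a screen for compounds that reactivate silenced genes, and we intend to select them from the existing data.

A quick tally of all reads could reject good subclones for an Xi gain they do not have. Intrachromosomal pairs can inflate Xi counts, and rearrangement can increase that inflation, making the original line an unreliable correction. Selection will therefore rest on interchromosomal pairs only.

After deduplication, we will require mapping quality of 30 or more on both sides and drop contacts between the X homologs. Each end will receive a parental label from its own variants. For each library, the score will be Xi ends over Xa ends, divided by the ratio of pooled autosomal ends from the same respective parents. Clearly imbalanced autosomes will be left out.

Subclones will provisionally pass when their scores depart from 1 no more than the equally normalized autosomes do. An excess confined to intrachromosomal pairs will not disqualify them.

Support for this approach comes from mouse DNase Hi-C and may not transfer exactly to our cells or protocol. We will therefore verify finalists by genomic DNA allele ratios and obtain absolute counts by karyotyping.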